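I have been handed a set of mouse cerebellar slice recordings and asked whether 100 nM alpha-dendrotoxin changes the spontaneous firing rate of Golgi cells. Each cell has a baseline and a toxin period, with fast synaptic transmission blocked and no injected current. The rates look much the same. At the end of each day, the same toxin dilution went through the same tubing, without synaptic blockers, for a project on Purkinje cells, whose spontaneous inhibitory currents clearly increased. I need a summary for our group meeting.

The natural first move is a paired comparison of rates, so let me think about whether anything would make it misleading.

I would distrust it if the toxin might have been inactive. Dendrotoxin aliquots may weaken within weeks even when frozen, and unverified stock older than about four weeks would need a positive control or a fresh repeat. That cutoff rests on thin evidence, and a direct sign of activity outweighs it.

Here I have that sign. Increased inhibitory currents in Purkinje cells are a known response to dendrotoxin, and they appeared on the same days, with the same batch and tubing. The toxin worked and reached the bath.

I will therefore go ahead. For each cell I will subtract the baseline rate from the rate in toxin, plot the individual differences, and calculate their mean and 95 percent confidence interval. If the interval excludes a meaningful change, I will report that dendrotoxin-sensitive channels contribute little to spontaneous rate under these conditions. If it is wide, I will say that the estimate is imprecise.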